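Dear colleague,

A gel cannot distinguish molecules that move alike, so expectation tends to name the band.

In polyploid plants, a PCR meant to detect an intact gene can copy a same-sized relative when both real copies are disrupted. The geneticist then records an intact copy that the plant doesn't have.

In brain blots from mice making human tau, an amyloid antibody can produce a band, possibly tau itself, almost exactly where an amyloid oligomer belongs. Again, something absent can seem present because another molecule occupies its place.

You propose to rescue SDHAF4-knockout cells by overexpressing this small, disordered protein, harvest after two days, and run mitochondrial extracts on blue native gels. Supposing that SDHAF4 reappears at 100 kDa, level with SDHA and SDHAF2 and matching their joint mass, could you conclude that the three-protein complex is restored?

That argument rests on equal mobility, which strangers can share. Your same-sized relative is an SDHAF4 self-oligomer, which can lie over SDHA–SDHAF2 and mimic restored binding. Unlike the amyloid antibody, yours could be entirely specific and still mislead you.

Assign the band by running each purified component alone and each reconstituted complex, kept cold, beside your extract. Any membrane-protein standards should be spiked into it. SDHA complexes containing SDHAF4 can run near 150 kDa, probably through disorder, but findings are mixed, so check. If yours do, seek the restored complex there, and call the 100 kDa band probably SDHA–SDHAF2, accompanied by separate SDHAF4 oligomers.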